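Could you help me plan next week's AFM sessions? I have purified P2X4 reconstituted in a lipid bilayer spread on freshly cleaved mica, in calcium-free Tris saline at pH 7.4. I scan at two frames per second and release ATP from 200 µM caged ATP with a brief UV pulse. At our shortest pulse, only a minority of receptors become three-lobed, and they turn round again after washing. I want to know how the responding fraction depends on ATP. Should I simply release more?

How a receptor responds under AFM depends partly on how tightly it is held. When P2X4 lies directly on polylysine, the coating may restrict its subunits or sequester ATP, and a weak response is a reason to change the surface before increasing the dose. Your receptors sit in a bilayer on uncoated mica, so that cause is absent. Keep your preparation and run an ordinary concentration series.

1. Calibrate the ATP released at each pulse length in your chamber. This matters most, because 200 µM caged compound does not mean 200 µM free ATP, and your shortest pulse may release very little.
2. Choose several released concentrations, spaced roughly logarithmically from below your present dose upward. Use more caged compound if necessary, and protect it from light.
3. Hold the lipid mixture, temperature, buffer and scanning force constant. Continue to omit calcium if you want to see the lobes spread widely.
4. Find fields containing at least ten separate receptors. Take a baseline and uncage at your current frame rate, using a fresh sample for each dose.
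5. Score all trackable receptors at the same delay after release. Divide the number that became lobed by the number that were round beforehand. Use unsymmetrized images, and check that each set of lobes travels as one particle.
6. Apply your longest UV pulse without caged ATP as a control, and repeat your washout check at the highest dose.
7. Repeat with independent reconstitutions and plot the responding fraction against released ATP. If you fit a saturation curve, let its plateau vary, since some receptors may never respond.

The midpoint will describe the shape change under your conditions. Any claim about pore dilation would need a functional measurement as well.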